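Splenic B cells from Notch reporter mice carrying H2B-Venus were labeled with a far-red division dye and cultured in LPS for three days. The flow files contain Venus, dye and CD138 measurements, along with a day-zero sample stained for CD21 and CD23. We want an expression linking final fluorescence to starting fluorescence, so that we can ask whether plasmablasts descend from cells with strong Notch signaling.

A founder with background-subtracted fluorescence F0 shares its histones between daughters, leaving F0/2^n after n divisions. Collect all other gains and losses in a factor R:

F = R × F0/2^n.

Multiplying F by 2^n recovers Notch history only if R equals one and F0 tracks signaling. Neither assumption is safe. At equal n, cells with more CD138 are more often Venus-low. Moreover, about half of marginal zone cells start dim despite high Hes1, and these appear more primed to differentiate.

Your endpoint confounds the two unknowns, so separate them:

1. Gate the day-zero marginal zone histogram at its valley. Report the dim percentage and bright median.
2. Fix n by choosing one dye peak, and compare Venus-low fractions across CD138 bins.
3. Sort bright and dim founders, measure F0 and Hes1, and culture them separately.
4. Calculate R = F × 2^n/F0 wherever predicted signal exceeds background. Values below one suggest extra loss, and values above one suggest new synthesis.

The evidence is correlative and limited to one reporter line. Accelerated loss remains unproven, which is why R needs measuring.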